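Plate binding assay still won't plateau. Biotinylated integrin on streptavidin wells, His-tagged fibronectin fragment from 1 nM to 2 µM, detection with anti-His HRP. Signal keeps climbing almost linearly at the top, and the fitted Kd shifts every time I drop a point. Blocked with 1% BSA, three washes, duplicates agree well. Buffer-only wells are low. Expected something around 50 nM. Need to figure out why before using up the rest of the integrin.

The likeliest cause is nonspecific binding of the fibronectin fragment to the wells, adding a linear component on top of the real curve. Buffer-only wells can't reveal this because they contain no fragment. A 50 nM interaction should be about 95% saturated at 1 µM, so the Kd shifts because the fit is chasing background.

Before spending more integrin, run the full titration on blocked streptavidin wells without it. The result separates the main possibilities:

- If those wells climb too, the fragment is sticking. Compare BSA with a biotin-free casein blocker, include blocker and 0.05% Tween-20 in the diluent, and wash five times. Avoid milk, which contains biotin.
- If the rise is steep or varies between aliquots, suspect aggregates. Spin the fragment at top speed for 15 minutes, or use the monomer peak from size exclusion.
- If those wells stay flat, the integrin may be in its low-affinity state, putting the true Kd beyond your range. Use Tris-buffered saline with 1 mM MnCl2 throughout, including washes. Avoid phosphate, which precipitates manganese, and high calcium, which can oppose activation.

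Once background is low, run a small integrin experiment at about 5, 50, 500 and 2,000 nM fragment, with matched wells lacking integrin and wells containing 10 mM EDTA in place of the metal ions. Real binding should disappear with EDTA, while anything remaining is nonspecific. Read while the substrate is still developing linearly.

For the final curve, use threefold dilutions and fit total and background binding together, with a one-site term plus a shared linear term. You can try that model on your existing data now. A Kd that settles near 50 nM would be encouraging, though it still needs the controls. Report it as an apparent Kd, since washing disturbs equilibrium.

If background still dominates, hold the tagged fragment near 20 to 50 nM and compete with untagged fragment, or move to BLI or SPR with your biotinylated integrin.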